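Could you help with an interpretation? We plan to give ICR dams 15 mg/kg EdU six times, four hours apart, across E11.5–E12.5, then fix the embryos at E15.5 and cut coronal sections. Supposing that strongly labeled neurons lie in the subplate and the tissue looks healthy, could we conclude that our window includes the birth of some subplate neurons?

Yours is the kind of intensive maternal dosing that can buy coverage at the expense of the litter. When offspring must grow up, that expense dictates the schedule: six injections on this day lose nearly all pups, for reasons still unknown, and one has to drop to four, six hours apart.

Those losses come through stillbirth and abandonment, though, so they require a delivery. Your embryos will be fixed several days before one, and perinatal survival cannot remove or select your samples. Tissue toxicity is a separate matter, which your supposition of healthy sections addresses.

So yes, read the result in the ordinary way. Strong label indicates that the cells' precursors were copying DNA during your window and divided little afterward. Keep all six injections and collect at E15.5.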